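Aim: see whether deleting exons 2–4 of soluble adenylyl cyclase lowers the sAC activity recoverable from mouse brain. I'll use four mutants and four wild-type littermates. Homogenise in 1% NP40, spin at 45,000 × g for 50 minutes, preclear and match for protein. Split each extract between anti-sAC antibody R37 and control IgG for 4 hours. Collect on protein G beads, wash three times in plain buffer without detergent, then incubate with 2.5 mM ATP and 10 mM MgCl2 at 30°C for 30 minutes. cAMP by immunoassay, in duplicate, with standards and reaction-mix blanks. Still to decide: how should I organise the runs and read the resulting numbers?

If I follow an sAC molecule out of the brain, it first loses its cellular partners to detergent, then spends about six hours being spun and captured. Proteolysis or unfolding could silence it during that wait. With cold handling and protease inhibitors, I'd expect moderate losses shared by both genotypes, which would distort the comparison mainly if one group waited longer.

On the washed beads, it has lost its bicarbonate and calcium and meets magnesium with subsaturating ATP. It should turn over slowly, so I'm measuring basal activity. That becomes a problem only if wild-type signal barely clears background. A sensitive cAMP immunoassay should manage, and a wild-type pilot can confirm both that and linearity over 30 minutes.

It may also have company. Brain is rich in transmembrane cyclases, which NP40 solubilises and detergent-free washes might leave on the beads. Even slight carryover could rival sAC, but preclearing reduces it, and the matched IgG beads should collect a similar amount. I'd worry only if IgG values approached R37 values.

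I'd keep the design and process one mutant and one wild-type littermate together, with matched timings, putting each pair's R37 and IgG samples on the same plate. For each mouse, I'd average the duplicates, subtract IgG from R37, and report pmol cAMP per minute per mg of input protein. The reaction-mix blank cancels in that subtraction, but shows whether ATP contributes apparent cAMP. That gives four values per genotype, compared within pairs. Provided wild-type R37 clearly exceeds IgG, a lower mutant difference means less recoverable activity, and mutant R37 equal to IgG means none is detectable. Similar differences would mean that R37-recoverable activity survives the deletion, perhaps through an isoform lacking those exons, although four pairs could miss a modest reduction.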